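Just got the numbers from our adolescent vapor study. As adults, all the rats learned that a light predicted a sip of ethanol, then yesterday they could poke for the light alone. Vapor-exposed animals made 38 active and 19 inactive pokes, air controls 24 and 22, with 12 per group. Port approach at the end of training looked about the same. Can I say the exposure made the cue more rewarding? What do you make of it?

Possibly, but I would say that exposure enhanced responding for an ethanol-paired cue, provided the statistics hold. The pattern is encouraging: vapor rats made 19 more active than inactive pokes, against 2 in controls, and similar inactive counts argue against general hyperactivity. "More rewarding" suggests pleasure, which this test doesn't measure.

The result you need is the exposure by hole interaction, since significance in one group and not the other isn't enough. I would use a negative binomial mixed model, or a mixed ANOVA on square-root counts, and plot every rat, because two enthusiastic animals could carry a group of 12.

Three things affect the interpretation:

- The light may be reinforcing by itself. Rats will work for visual stimuli, and vapor could increase that tendency. Because all your animals had pairings, you can't yet attribute the difference to the ethanol association.
- Your controls show almost no preference. That is plausible with a weak reward like ethanol, but a preference for an ethanol cue may also emerge only in later tests, so vapor could have sped up learning of the new response. The timing varies between labs, so check it in your rats.
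- Similar port approach suggests similar Pavlovian learning. That fits a change in the cue's incentive value, but check acquisition curves and ethanol consumed in g/kg, since the endpoint could hide differences. Score approach to the light too, if you have video, as the preference may be confined to sign-trackers.

If you still have the rats, continue to about four daily tests, expecting somewhat lower counts, and analyse exposure, hole and session together. Controls catching up would suggest a difference in speed, while a lasting gap would strengthen your claim. If responding fades, give two or three reminder sessions and retest. Then see whether they will make a new response for an unfamiliar visual stimulus. A similar vapor advantage there would point towards general sensory reinforcement.

For the next cohort, cross vapor and air with paired and unpaired training, which is the decisive comparison. Add a sucrose-paired cue if you want to claim that the effect is specific to alcohol.

For now, if the interaction holds, you could write: "Adolescent ethanol vapor exposure increased responding for an ethanol-paired cue during an initial test in adulthood, consistent with enhanced or earlier-emerging conditioned reinforcement."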